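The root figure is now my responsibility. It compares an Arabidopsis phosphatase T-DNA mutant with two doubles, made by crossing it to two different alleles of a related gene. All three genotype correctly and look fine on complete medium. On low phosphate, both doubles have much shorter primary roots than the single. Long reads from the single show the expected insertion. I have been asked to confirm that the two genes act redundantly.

Two agreeing doubles feel convincing, but both got their phosphatase allele from the same packet. If that packet was structurally mixed, both could carry a flanking duplication that our sequenced single lacks. Neither genotyping nor complete medium need expose it.

My priority is therefore long reads from each double, taken from the seed batches we plated, with their founders noted. Each gets its own assembly and a coverage plot reaching several hundred kilobases past both borders, since reads may be shorter than the duplication. After dividing by the genome-wide median, I expect about 1 if normal, 1.5 if heterozygous and 2 if homozygous. Any step in coverage calls for split-read mapping, then breakpoint PCR on individuals from the lines and packet, and a cosegregation test against root length.

I will also sow the packet on low phosphate and look for separate classes. Redundancy goes in the legend once a double made with an independent phosphatase allele has short roots too. The precedent is only one locus, so I am assuming nothing either way.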